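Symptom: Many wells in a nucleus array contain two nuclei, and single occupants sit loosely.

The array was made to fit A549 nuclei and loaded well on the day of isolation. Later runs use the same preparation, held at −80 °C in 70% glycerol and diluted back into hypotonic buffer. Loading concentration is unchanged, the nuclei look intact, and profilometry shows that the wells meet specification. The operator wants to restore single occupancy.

Likely cause: The stored nuclei are smaller. Dilution restores the buffer, but roughly a quarter of the width and a third of the height can stay lost. An intact appearance does not exclude this. Loading fewer nuclei may reduce doublets but will not improve the fit.

Check: Set aside part of a new isolation for freezing. Size at least 20 nuclei fresh and 20 thawed, using loading buffer and the array's surface. Take the mean of the longest and shortest diameters as width, and read height independently from a calibrated z-stack, because attachment flattens them. Look again after your normal bench time. Do not count on waiting to reverse the change unless you see it happen.

Fix: Use fresh nuclei with the existing array, or remake it around the thawed measurements, with several diameters if the spread is wide. Until you have measurements, estimate width as fresh × 0.74 and height as fresh × 0.67, then add clearance. These are tentative values for unfixed, isolated nuclei in this storage medium only.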